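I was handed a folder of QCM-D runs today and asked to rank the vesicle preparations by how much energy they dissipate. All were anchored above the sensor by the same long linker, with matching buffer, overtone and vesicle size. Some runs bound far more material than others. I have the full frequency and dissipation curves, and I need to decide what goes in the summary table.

I should rank them by a in ΔD = a|Δf|^0.85. I'll rezero just before binding, bin the clean rising portion, and calculate a as the geometric mean of ΔD/|Δf|^0.85. That requires a shared log-log slope near 0.85, so I'll check, and use ΔD at equal |Δf| if slopes differ.

Why not take the familiar zero-coverage intercept of ΔD/|Δf|? That suits particles lying on the surface. Mine are elevated and interact through the liquid even when sparse, so their ratio slides as |Δf|^−0.15. Intercepts would push the poorest binders up my ranking.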